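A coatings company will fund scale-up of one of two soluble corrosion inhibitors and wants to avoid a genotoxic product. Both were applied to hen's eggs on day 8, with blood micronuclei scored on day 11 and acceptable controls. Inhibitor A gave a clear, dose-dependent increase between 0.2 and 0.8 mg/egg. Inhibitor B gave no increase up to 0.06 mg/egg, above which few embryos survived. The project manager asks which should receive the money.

**Question 1. Do these results justify funding B?**

They do not yet justify it. B looks cleaner, but strong toxicity stopped its dosing far below 1 mg/egg. Some genotoxins kill day-8 embryos before the dose is high enough to raise micronuclei, so both candidates could be genotoxic. A is clearly positive and needs no retest.

**Question 2. What experiment should precede the decision?**

Give B once on day 9 and collect blood on day 11. The crucial step is new range-finding, extending above 0.6 mg/egg, because the older embryos may withstand around twice to ten times the dose. Run three or more doses up to the new limit, keeping at least 40% viability and including solvent and positive controls. Dosing on three successive days is no substitute, as it is not known to improve detection.

**Question 3. How should the outcome guide spending?**

A confirmed increase means that neither inhibitor meets the company's aim. A valid negative supports B, although the evidence behind this follow-up is small, so compare it with B's other genotoxicity data.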